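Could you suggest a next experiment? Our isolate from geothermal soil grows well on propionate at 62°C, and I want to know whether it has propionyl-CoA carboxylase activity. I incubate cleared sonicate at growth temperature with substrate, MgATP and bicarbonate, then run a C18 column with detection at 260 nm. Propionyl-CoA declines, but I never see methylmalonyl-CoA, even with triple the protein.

I would search for free methylmalonate first. Your sonicate may be hydrolyzing the product almost as soon as it forms, and your detector only sees the CoA portion. Extra protein may speed that loss too. A succinate assay could also be negative, since the mutase may never get its substrate.

1. Combine extract with 1 mM propionyl-CoA, 40 mM NaH¹³CO₃ and 5 mM each of ATP, MgCl₂ and dithioerythritol in 100 mM Tris, pH 7.8. Prepare separate controls lacking ATP and propionyl-CoA.
2. Stop aliquots after 0, 5 and 10 minutes at 62°C, and dry under nitrogen. Hot acid can decarboxylate the product, so avoid it.
3. Heat in 1:1 MTBSTFA and anhydrous acetonitrile at 70°C for 30 minutes.
4. Record m/z 289 and 290 by GC-MS. Succinate shares these ions, so establish retention times with standards.
5. Correct 290 for natural abundance using unlabeled methylmalonate.

A labeled signal growing only in the complete mixture demonstrates activity, though it does not yet give a rate. This approach has a short track record, so check that authentic methylmalonyl-CoA actually yields methylmalonate in your heated sonicate.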